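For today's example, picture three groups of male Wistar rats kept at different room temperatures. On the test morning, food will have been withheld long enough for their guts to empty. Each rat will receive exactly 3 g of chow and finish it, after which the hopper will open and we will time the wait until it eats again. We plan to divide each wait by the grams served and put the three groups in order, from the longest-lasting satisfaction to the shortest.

Each number in this experiment comes from one serving and one wait. The rat starts with nothing inside, eats a known amount, and eventually returns to the hopper. Dividing the wait by the amount gives what we call the satiety ratio.

When does that ratio let us down? In male Wistar rats helping themselves to chow through the light phase, it mispredicts waits across a wide range of meal sizes. There you do better by calculating gut fullness from all the feeding bouts, adding what is eaten and allowing for emptying between them.

Now look at our protocol. Every gut starts empty, so there is no earlier food to account for. Every meal weighs 3 g, so we are dividing all the waits by the same number. If one group waits longer than another, it must also have the larger ratio. That is arithmetic, and it holds whatever makes the ratio fail in free feeding.

So go ahead as planned. Divide each wait by three, average within groups, and rank the temperatures by the result.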